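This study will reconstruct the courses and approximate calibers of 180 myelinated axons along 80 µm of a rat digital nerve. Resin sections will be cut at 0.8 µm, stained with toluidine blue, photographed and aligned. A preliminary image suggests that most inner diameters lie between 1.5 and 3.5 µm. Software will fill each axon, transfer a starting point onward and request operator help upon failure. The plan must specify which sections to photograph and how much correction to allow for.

All 100 sections will be photographed and traced. In axons below about 4 µm, minor irregularities and registration errors displace transferred seeds from the interior. Wider spacing increases these failures enough to outweigh the reduction in images. Comparing tilt-induced shift with axon radius will not be accepted as grounds for skipping, because it ignores those irregularities.

Diameters will be confirmed on one section as d = 2√(area/π). Images will remain in grayscale, with roughly ten pixels across an axon, and unfillable interiors will be circled manually.

The correction budget will be 180 × 100 × the stop rate per axon per image, measured on a short opening stretch. Provisional totals for every second or third section will be 1.35 or 1.45 times that budget. These factors have a narrow evidence base and describe interruptions, not hours. Any amendment to spacing will require tracing the same axons, with small ones proportionately represented, at all three samplings and comparing total stops over equal length.

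Completed traces will be screened for jumps, abrupt percentage changes in area and fills between sheaths.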